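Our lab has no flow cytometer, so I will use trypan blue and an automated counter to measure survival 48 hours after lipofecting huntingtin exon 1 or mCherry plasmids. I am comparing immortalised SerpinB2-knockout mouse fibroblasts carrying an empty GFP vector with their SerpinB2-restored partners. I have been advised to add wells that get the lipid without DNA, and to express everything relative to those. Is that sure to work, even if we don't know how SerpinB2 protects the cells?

Yes. It keeps toxicity and rescue from being divided away, and it does so regardless of mechanism.

Without those wells you would be relying on mCherry, which kills your empty-vector cells but spares the restored ones. Whatever harm it has in common with huntingtin would vanish from the ratio, taking SerpinB2's protection against that harm with it. Changing instruments does not alter this arithmetic. The cells may be struggling with extra protein or with the incoming DNA, but lipid-only wells receive neither, so they serve in both cases.

You do need good, similar transfection in the two lines, because your counter includes untransfected cells and they dilute any loss. Check this by red fluorescence under a microscope.

Give each plasmid well of a 6-well plate 200 ng of DNA, and use the same lipid dose throughout. At 48 hours, pool the medium with the trypsinised cells and count the percentage excluding trypan blue. Divide every plasmid's percentage, including mCherry's, by the lipid-only percentage from the same line, and judge rescue from those figures.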